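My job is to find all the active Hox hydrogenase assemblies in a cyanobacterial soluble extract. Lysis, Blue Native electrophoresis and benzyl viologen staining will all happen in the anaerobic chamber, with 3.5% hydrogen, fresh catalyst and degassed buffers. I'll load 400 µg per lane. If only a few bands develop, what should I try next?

Oxygen damage is the obvious worry, but the extract never leaves anoxic conditions. What bothers me more is relying on one default test strength to detect things that may respond very unequally. Those below threshold leave no trace. Flow cytometry has this trouble with the protein LRRK2: staining that works on human cells can show nothing in normal mouse cells, probably because they have less.

My default is the chamber's hydrogen, about 30 µM in solution. A sparse lane might make me deny assemblies that are sitting in the gel.

That atmosphere can mask even a prominent Hox complex, probably through insufficient hydrogen. So next I'll stain under 100% H2, with the gel sealed in anoxic 1 mM benzyl viologen and flushed at a safely vented station. I'll include a deletion lane and keep the vessel closed until the band count settles. That gel gives the inventory, and a matched chamber gel gives only the comparison.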